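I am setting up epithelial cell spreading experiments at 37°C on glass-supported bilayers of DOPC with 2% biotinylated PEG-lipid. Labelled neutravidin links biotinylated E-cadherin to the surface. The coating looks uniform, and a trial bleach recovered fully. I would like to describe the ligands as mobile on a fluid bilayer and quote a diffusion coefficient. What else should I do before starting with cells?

Uniform fluorescence and full recovery can mislead when a bilayer is within several degrees of its melting range. There, neutravidin binding can apparently induce gel domains too small to see, and finding them takes atomic force microscopy before and after coupling. Your lipid is DOPC, however, which melts near −17°C. You are working more than 50 degrees above that, so the ordinary reading is sound and routine photobleaching is enough.

1. Assemble the surface exactly as the cells will meet it, rinse away unbound protein, and let it settle at 37°C. Keep it submerged throughout, because exposure to air damages the bilayer.

2. Inspect several fields for dark holes, scratches and bright aggregates. Discard visibly defective preparations.

3. Record a few prebleach frames, then bleach a uniform circle of measured radius w. Keep the bleach brief compared with the recovery, and follow the signal until it levels off.

4. Subtract the background and use a distant, unbleached region to correct for fading during imaging.

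5. Work out the mobile fraction as R = (final − postbleach)/(prebleach − postbleach). Read off the time t at which half the recovery has occurred, and calculate D = 0.224w²/t.

6. Repeat at several positions on independently made bilayers. R should be close to one. If a batch falls short, look first at glass cleaning, vesicle quality and protein aggregation or overloading.

7. Report the composition, temperature, protein loading, R and D, with their spread. State that the label is on neutravidin, since that is the molecule whose movement you measured.

If the repeats agree with your trial, describe the ligands as mobile on a fluid bilayer and start plating. You do not need nanoscale imaging or a composition series to support that description.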